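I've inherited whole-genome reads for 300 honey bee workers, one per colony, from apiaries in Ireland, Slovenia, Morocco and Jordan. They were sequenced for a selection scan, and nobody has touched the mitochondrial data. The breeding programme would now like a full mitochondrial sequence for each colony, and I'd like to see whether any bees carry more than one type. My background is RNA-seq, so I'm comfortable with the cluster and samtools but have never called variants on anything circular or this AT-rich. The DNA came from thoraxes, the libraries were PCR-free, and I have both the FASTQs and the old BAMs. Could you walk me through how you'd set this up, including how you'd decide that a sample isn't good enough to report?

Start from the FASTQs, since the BAMs may be filtered, and pilot ten bees covering all four countries. Map with BWA-MEM to Amel_HAv3.1, including its mitochondrion, mark duplicates and build haploid consensuses with bcftools. Remap each bee to its own consensus plus the nuclear genome, repeating with the mitochondrion rotated 8 kb to cover the join. Call mixtures and reject samples only after remapping, because your bees probably span several maternal lineages, and those far from the reference may show false mixed sites even at high depth.

Check the COI-COII region by assembly with GetOrganelle, because its length varies between lineages. Mask unresolved AT-rich repeats and anything below 10x.

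Call mixtures with Mutect2 in mitochondrial mode, initially requiring 200x, 3% and both strands, and ignoring homopolymer indels.

I'd withhold sequences below 30x median depth or with over 5% N outside the control region. Many mixed sites at similar fractions matching another colony suggest contamination, so check nuclear allele balance before reporting those bees.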